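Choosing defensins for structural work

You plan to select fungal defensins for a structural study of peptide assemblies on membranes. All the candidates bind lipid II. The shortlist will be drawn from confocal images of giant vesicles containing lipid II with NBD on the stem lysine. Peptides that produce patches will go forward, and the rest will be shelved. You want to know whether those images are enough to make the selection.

The dye's position on the lysine makes the rejections unsafe. Plectasin assembles but gives no patches with this probe, so your rule would discard it. The effect is known from plectasin and has to be checked for each of your candidates that looks negative.

Advance those with clear, peptide-dependent patches. For the remainder, obtain custom lipid II with NBD at the far end of the isoprenyl tail. Test both probes at 0.4 mol% under matched conditions, including untreated vesicles and teixobactin as a positive control. Follow with dye-free atomic force microscopy, using membranes with 1% lipid II and membranes without it.

- If only the tail probe gives clusters and force microscopy confirms assembly, reinstate the candidate and change its probe. This identifies a missed positive without explaining it.
- If both probes now give similar clusters, reinstate the candidate and retain the lysine probe.
- If neither gives clusters, both may have missed them. Shelve the candidate only if the dye-free test is also negative.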